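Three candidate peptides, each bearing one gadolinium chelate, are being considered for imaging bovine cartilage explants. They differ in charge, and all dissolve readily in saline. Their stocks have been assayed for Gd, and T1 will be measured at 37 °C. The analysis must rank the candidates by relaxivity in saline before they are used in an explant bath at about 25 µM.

Conventionally, one slope of 1/T1 against concentration ranks each candidate, but this can reward self-association, which may roughly double relaxivity at millimolar levels and fade on dilution. Because evidence for this is limited, we will check every candidate.

Each series will cover 0.02 to 2.5 mM Gd, with repeated blanks and low points. We will divide each sample's buffer-subtracted 1/T1 by its concentration and inspect these relaxivities against log concentration. A candidate will receive a single value only if they agree within error. Otherwise, we will report its curve and rank it near 25 µM.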